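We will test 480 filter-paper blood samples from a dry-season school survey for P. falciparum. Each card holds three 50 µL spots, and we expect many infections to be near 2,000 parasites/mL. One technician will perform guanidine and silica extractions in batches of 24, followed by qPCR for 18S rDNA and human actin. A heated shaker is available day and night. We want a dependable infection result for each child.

Each pair of Ct values arises from two DNA sources that extraction does not recover equally. Leaving spots in hot buffer until morning can yield more actin but no detectable parasite DNA, making an infected child appear validly negative. Lysis time will therefore be an eligibility criterion for analysis.

Spots will be shaken for one hour at 65 °C and purified at once. The buffer will contain 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. The technician will log start and stop times and wet only those spots that can be eluted that day.

A negative will count only if lysis lasted no more than two hours, the batch's 2,000 parasites/mL control spot amplified, and its blank did not. Otherwise we will extract a reserve spot, regardless of actin.

This approach still needs field validation, so we will first establish our own control Ct range on the survey's paper. Any modification will be compared with the one-hour procedure on three or more low-density spots in duplicate and judged by 18S Ct.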